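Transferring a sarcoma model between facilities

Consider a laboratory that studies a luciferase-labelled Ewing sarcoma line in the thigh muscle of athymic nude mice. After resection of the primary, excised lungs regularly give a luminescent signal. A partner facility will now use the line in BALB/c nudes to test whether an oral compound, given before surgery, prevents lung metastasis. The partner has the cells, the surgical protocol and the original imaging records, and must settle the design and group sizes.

A quick imaging readout could wrongly suggest that the line no longer metastasizes, and could conceal a useful drug effect. The proportion of luminescent lungs is the product of incidence and detection sensitivity, which falls as lesions shrink. BALB/c nudes may be affected about as often as athymic nudes yet bear only microscopic deposits. Plan for almost no luminescence and a control incidence of 50–60%. Larger groups cannot overcome this, and longer follow-up may not.

1. **Adopt histology as the primary endpoint.** This decision matters most. Work that depends on imaging belongs in a strain where imaging has been validated.

2. **Run a pilot.** These expectations rest on a single line, and results from other laboratories are mixed, so verify them locally in about ten untreated mice, ideally with the original strain in parallel. Resect at a common volume, such as 0.8–1 cm³. Delay in reaching it warns of smaller metastases, though the causal link is unproven.

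3. **Process every lung.** Image it, fix it whatever its appearance, and examine evenly spaced hematoxylin and eosin sections. Keep incidence, focus count and lesion size as separate measures, and stain uncertain foci for a human tumor marker.

4. **Test both methods.** Divide the number of lungs positive by both methods by the number positive by histology to obtain imaging sensitivity. Cut additional levels from negative lungs, and section more closely if these reveal tumor.

5. **Size the groups from histological incidence.** With control incidence a, treated incidence b and their mean m, the number per arm for 80% power at two-sided 5% significance is approximately:

   n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

   Planning values of 0.55 and 0.20 call for 29 evaluable mice per arm. Revise the control value once the pilot is complete.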